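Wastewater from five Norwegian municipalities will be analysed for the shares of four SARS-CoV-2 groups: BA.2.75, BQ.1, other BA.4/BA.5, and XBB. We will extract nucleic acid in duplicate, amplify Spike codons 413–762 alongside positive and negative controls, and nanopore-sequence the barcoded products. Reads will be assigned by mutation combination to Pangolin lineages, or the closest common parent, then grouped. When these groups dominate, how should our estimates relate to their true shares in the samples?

Our estimates should track the true shares of the four groups closely, within ordinary sampling and amplification noise.

A single fragment misses many lineage-defining mutations, which would matter if two of our groups looked identical within it. However, codons 413–762 include the receptor-binding positions that separate them. BA.4/BA.5 typically carries L452R and F486V, and BQ.1 adds K444T and N460K. BA.2.75 carries G446S and N460K. XBB shares those two but also has V445P, F490S and either F486S or F486P. Some BA.2.75 descendants have acquired the same changes at 486 and 490, but V445P still distinguishes XBB from them.

Each nanopore read spans the whole fragment of about 1,050 bases, so these markers are seen together on one molecule. The groups generally differ at two or more nucleotides, and an isolated sequencing error will rarely turn one complete signature into another. The resolution we lose is mostly within groups. BA.4 and BA.5, for example, cannot be separated here, but they are counted together anyway. Rare lineages with convergent signatures can shift the totals only slightly while these four groups dominate.

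Provided the controls behave, we will report each group's fraction of reads as its estimated share in that sample, using agreement between duplicates to indicate precision. Shares of a few percent and samples with little virus will be noisier, but the dominant groups and substantial shifts between them should be clear.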